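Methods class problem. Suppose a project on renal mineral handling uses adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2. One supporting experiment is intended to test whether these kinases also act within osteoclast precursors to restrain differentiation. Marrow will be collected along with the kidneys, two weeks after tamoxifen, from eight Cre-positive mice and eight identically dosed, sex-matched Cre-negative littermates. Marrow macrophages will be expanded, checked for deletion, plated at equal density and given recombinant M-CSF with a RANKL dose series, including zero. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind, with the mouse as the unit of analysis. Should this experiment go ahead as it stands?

We want to attribute any difference in osteoclast formation to loss of the kinases within the precursors, so let's follow both sets of cells from mouse to dish. Tamoxifen exposure, sex and litter are matched. Deletion is checked, scoring is blind, and the mouse is the unit. Recombinant M-CSF and RANKL also give both cultures the same supplied signals.

Before harvest, though, the cells spend two weeks in very different animals. SIK inhibition is a central step in PTH signaling, so deleting Sik2 and Sik3 everywhere mimics sustained PTH action in bone and kidney. We expect more RANKL from osteoblasts and osteocytes, more calcitriol, high bone turnover and a remodeled marrow. Our Cre-positive precursors will therefore have both lost the kinases and lived in a strongly osteoclastogenic environment, which could change which precursors we collect and how primed they are.

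Does culture erase that history? Expansion removes circulating hormones and much of the stroma, but a few days in M-CSF need not reset cell state or subset proportions. Equal plating matches cell number without matching the fraction able to become osteoclasts. The zero-RANKL wells reveal spontaneous differentiation, yet primed cells may still need RANKL and simply respond to less. We could thus get a convincing leftward shift in all eight mice even if the kinases do nothing within precursors. We don't know how much priming persists, but it would push toward the very conclusion we are testing.

We can avoid this by taking marrow from mice that have never received tamoxifen, splitting each culture, and deleting with 4-hydroxytamoxifen alongside vehicle. Because the drug and Cre activation can themselves affect these cells, we treat CreERt2 marrow without floxed alleles in parallel.

As it stands, the experiment runs a serious risk of mistaking a systemic effect for a cell-intrinsic one. We should switch to deletion in culture with that Cre control, keeping the planned dose series and readouts.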